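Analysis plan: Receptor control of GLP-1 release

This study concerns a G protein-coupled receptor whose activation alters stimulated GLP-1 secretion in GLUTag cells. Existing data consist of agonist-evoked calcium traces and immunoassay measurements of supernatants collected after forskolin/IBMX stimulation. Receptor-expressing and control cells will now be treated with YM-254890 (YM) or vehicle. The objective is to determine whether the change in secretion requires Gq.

The primary analysis will use secretion evoked by 300 nM phorbol 12-myristate 13-acetate (PMA), which YM does not detectably reduce. Forskolin/IBMX is unsuitable because as little as 100 nM YM suppresses its response independently of the receptor. That loss could conceal relief of inhibition or imitate blockade of stimulation.

YM will be applied 15–30 minutes beforehand, at the lowest concentration giving near-maximal block of agonist-evoked calcium while preserving responses to 15 mM KCl. Both cell populations will provide basal, stimulus-only and stimulus-plus-agonist samples under each pretreatment.

Interpretation requires that YM spare raw stimulus-only secretion and that the agonist effect be detectable under PMA. Failure of the second criterion will prompt a pilot with 50 mM KCl. Findings obtainable only with forskolin/IBMX will remain provisional pending genetic confirmation.

The endpoint, 100 × (stimulus-plus-agonist secretion / stimulus-only secretion − 1), will be derived separately for vehicle and YM and compared across independent experiments. Attenuation will support Gq involvement, whereas an unchanged effect under verified blockade will count against it.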